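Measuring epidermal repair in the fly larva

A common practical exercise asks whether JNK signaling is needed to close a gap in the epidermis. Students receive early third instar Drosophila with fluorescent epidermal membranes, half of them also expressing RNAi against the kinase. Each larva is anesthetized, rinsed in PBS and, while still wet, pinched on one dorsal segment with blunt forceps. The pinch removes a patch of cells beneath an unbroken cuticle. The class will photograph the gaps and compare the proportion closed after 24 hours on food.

The liquid around a larva matters when a needle opens its body wall. At this stage, internal pressure regularly drives gut and fat body out through a puncture made in PBS, and bench experience favors making such wounds under mineral oil, followed by ten minutes in the oil on ice. In this exercise, however, the cuticle remains whole. The organs have no opening to pass through, so ordinary handling with PBS is appropriate.

Pinch the same segment in every animal, keeping force and duration as even as possible. Photograph the gap promptly to record its starting area, and place the larva on fresh food. Handle unpinched larvae of each genotype alongside the others to show whether the knockdown disturbs the epidermis by itself. An animal accidentally torn by the forceps has a different injury and should be discarded.

The next day, score closure without knowing the genotype, counting a wound as closed when a continuous cell sheet covers it. Check that starting areas were comparable, then report the closed fraction and its confidence interval for each group.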